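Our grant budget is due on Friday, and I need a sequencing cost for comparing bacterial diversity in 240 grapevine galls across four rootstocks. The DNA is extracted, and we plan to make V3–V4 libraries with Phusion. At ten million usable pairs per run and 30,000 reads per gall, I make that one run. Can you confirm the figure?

A one-run budget counts reads as bacterial when most would be chloroplast. Suppress those with a reverse primer mismatching chloroplast at its 3′ base. Order a phosphorothioate bond between its last two bases, or use non-proofreading Taq, since Phusion would otherwise be expected to erase the mismatch. Evidence is mixed, with one unexplained exception, so fund a pilot against standard primers. Only confirmed suppression justifies provisionally expecting 30–90% bacterial reads, the rest being mostly mitochondrial. At 30% with a 1.5-fold pooling margin, each run holds 66 galls, so you would need four.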